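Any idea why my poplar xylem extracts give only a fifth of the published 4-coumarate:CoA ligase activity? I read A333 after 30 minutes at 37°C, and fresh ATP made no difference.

My first suspect is the 30 minute endpoint. Published activities are usually initial rates, and in crude extract the reaction can flatten within minutes as the enzyme decays and thioesterases hydrolyze the coumaroyl-CoA. Follow A333 continuously at 30°C, or the paper's temperature, and use the slope over the first two to five minutes. Reasonable conditions are 100 mM Tris at pH 7.5 to 7.8, 2.5 mM ATP, 5 mM MgCl2 and 0.2 mM coumarate, started with 0.3 mM CoA and read against a no-CoA blank. Check that the starting absorbance is within your instrument's linear range.

Next comes damage or inhibition by phenolics, which poplar has in abundance. Grind in liquid nitrogen, extract cold with about 5% PVPP, 5 mM DTT and 10% glycerol, then desalt immediately and assay that day. Desalting also removes shikimate, which lets the transferase HCT consume your product. Keep DTT low in the assay, since thiols can attack the thioester.

The third candidate is oxidized CoA, which fresh ATP would not fix. Make a new stock or check its free thiol with Ellman's reagent.

You can separate these in an afternoon by recording traces with one, two and four volumes of extract, before and after desalting. A fast start that bends over implicates the endpoint. Specific activity that rises on dilution or desalting indicates an inhibitor, and recovery with new CoA settles the reagent question. Check the calculation too, using about 21 per mM per cm for coumaroyl-CoA and the true path length if you use plates.

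If the rates are linear and still low, look at the tissue and the protein assay. Activity is highest in developing xylem scraped from actively growing stems, so dormant or mature wood could explain the whole gap, and phenolics can inflate protein readings, especially by BCA. Spiking recombinant 4CL into a sample at grinding will show whether you are losing activity or simply started with less.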